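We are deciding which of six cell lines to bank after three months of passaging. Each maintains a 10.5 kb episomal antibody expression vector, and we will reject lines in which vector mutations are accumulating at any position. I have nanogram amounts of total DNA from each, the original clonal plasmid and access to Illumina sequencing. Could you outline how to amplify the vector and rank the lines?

The usual choice is back-to-back outward primers, but they overwrite about 50 bases, so a line mutated there could look clean.

Use inward-facing, non-overlapping primers spanning about 130 bp of unique sequence. PrimeSTAR GXL makes a useful amount of full-circle product despite competition from the short one, and its extra 130 bp supplies internal copies of both primer sites.

Amplify each line and the clonal plasmid in 10 µL of GXL buffer with 0.25 U enzyme, 200 µM dNTPs, 0.25 µM per primer and at most a few nanograms of template. Follow 98°C for 30 seconds with 30 rounds of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes.

Sequence the purified long bands. Trim terminal primers, and score each binding site using reads passing its primer's 5′ end. Use bases above Q30 and a 0.5% cutoff, provided control errors stay below 0.3%.

Rank lines by variant frequency and by deletions, seen as depth steps outside the overlap. Confirm mixed primer-site calls independently, since short products might carry oligo sequence inward.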